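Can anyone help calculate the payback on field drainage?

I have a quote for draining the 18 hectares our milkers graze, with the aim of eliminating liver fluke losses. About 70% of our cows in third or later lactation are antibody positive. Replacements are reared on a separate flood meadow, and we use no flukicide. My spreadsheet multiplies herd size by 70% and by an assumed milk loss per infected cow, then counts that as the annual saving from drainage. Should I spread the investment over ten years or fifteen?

Best answer: Check the saving first, because it could be close to zero. Drainage only prevents infections acquired on those hectares. Untreated replacements can apparently carry enough flukes to stay seropositive for years, so the flood meadow might explain your entire 70%.

Before turnout, have your vet sample second-season heifers, first calvers and the oldest cows. Graph numerical ELISA values by age and test the cows' dung for coproantigen or eggs. Moderate values tapering with age and hardly any eggs point towards infection during rearing. Uniformly high values in old cows, with strong antigen results and several shedders, point towards continuing exposure.

That distinction has only modest field support, so confirm it before borrowing. Follow seronegative cows on the 18 hectares, repeating blood tests at housing and dung tests in winter. Exclude any that grazed elsewhere while dry.

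Divide the number that seroconvert by the number followed. Use that seasonal infection risk in place of 70%, allowing for small samples, wetter years and incomplete prevention by drainage. If a reasonable number all stay negative, cost out heifer treatment and alternative heifer grazing first.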